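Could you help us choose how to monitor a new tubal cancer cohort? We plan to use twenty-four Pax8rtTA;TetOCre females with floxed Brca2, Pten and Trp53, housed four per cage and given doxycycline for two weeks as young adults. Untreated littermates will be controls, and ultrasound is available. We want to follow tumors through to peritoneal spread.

With any inducible cancer model, I first ask whether disease could start where the switch is supposedly off. A trickle of irreversible recombination is enough if those cells then expand. Your driver does recombine in thymic epithelium without doxycycline. When it inactivates the RB family, the thymus grows until breathing fails, so that work requires checking untreated thymus however clean the oviduct looks.

The damage, though, needs a mutation that makes thymic epithelium overgrow. Your combination of Brca2, Pten and Trp53 is known not to do so with this very driver.

You can therefore build your monitoring around abdominal disease as usual. Record weight and body condition weekly, watch for distension, and image periodically. Set humane endpoints by tumor burden and general health, and compare oviduct and peritoneal histology with the untreated littermates.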